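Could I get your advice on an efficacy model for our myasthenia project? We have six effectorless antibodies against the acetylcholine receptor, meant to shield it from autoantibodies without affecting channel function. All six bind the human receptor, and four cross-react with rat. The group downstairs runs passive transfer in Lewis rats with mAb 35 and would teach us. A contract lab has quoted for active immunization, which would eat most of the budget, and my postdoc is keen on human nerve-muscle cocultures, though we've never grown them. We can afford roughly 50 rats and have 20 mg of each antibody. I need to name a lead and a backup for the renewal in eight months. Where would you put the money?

Put the money into passive transfer with mAb 35, paired with a human cell assay using patient sera. Passive transfer reads out in days, suits your antibody supply, and comes with teachers. Active immunization is better for chronic treatment claims, but would probably exhaust your 20 mg, and learning cocultures could take all eight months. Both belong in the renewal.

1. In months one and two, submit the animal protocol and screen all six on cells expressing human receptor, such as CN21. Measure protection against receptor loss and complement deposition using several patient sera separately. Let these results decide which candidates you drop, because shielding depends on the antibodies being competed with, and one rat monoclonal may rank candidates differently from a patient's mixture. Test each antibody alone for channel effects and internalization, since effectorless antibodies can still crosslink receptors. Also check whether the four cross-reactors block mAb 35 on rat receptor, because one protecting another site could fail this model unfairly.

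2. In month three, use about eight rats to find a mAb 35 dose giving consistent, moderate weakness, starting from your neighbors' dose. Young females of around 100 g conserve antibody. Reserve one mAb 35 lot for everything.

3. In months four and five, compare your best three with an effectorless isotype control, using five rats per group. I'd start at 10 mg/kg, about 1 mg per rat, given several hours to a day before challenge. Randomize, and score weight, grip and weakness blind for 48 to 72 hours, with agreed humane endpoints. Then measure endplate receptor and complement, which can separate candidates with similar clinical scores.

4. In month six, use the remaining 22 to retest the best two against control at a lower dose or after challenge, with six per group, plus two rats per candidate given blocker alone. That leaves two months for delays and writing.

Choose the lead on breadth across patient sera, supported by rat protection, ideally with a backup from a different sequence family. If your best candidates against patient sera don't compete with mAb 35, keep them, rank on the human cell data and pilot transfer of rat-reactive patient IgG instead. Ideally use two donors, finding the dose separately for each.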